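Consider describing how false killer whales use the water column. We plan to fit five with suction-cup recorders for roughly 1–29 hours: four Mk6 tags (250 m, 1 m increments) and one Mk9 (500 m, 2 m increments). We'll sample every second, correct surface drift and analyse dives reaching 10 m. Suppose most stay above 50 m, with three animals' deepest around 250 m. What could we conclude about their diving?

The shallow dives and the deepest dives place different demands on these tags. Sampling every second in 1–2 m increments, with surface drift corrected, easily resolves dives of 10–50 m. The maxima, however, coincide with the Mk6 limit. Since there is only one Mk9, at least two of the three animals reaching about 250 m carried tags that could read little or no deeper.

A shared prey layer or the seabed could produce similar maxima, but it would have to lie by coincidence at the sensor limit. False killer whales can dive well beyond 250 m, so saturation is much likelier. Clipped profiles would show a brisk descent ending abruptly at a constant value, followed by an equally abrupt ascent. At a rough 2 m per second, one minute on that plateau could conceal another 60 m. A Mk9 maximum near 250 m would be real, but only for that animal during that record.

Short attachments also matter. A record of a few hours can easily miss rare deep dives or a change between day and night, so even unclipped maxima may understate the usual range.

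The supportable conclusion is that these whales mostly dived shallower than 50 m while tagged, with occasional excursions to at least about 250 m and probably deeper. The data do not establish a maximum or preferred depth of 250 m. Clipped dives should be reported as lower bounds, with their durations and time at the limit. Measuring the deep dives calls for tags rated to 1000 m or more.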